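"The zone is big enough, so the drug will work." That can be the wrong call for *Staphylococcus pettenkoferi*. Laboratories judge the bacteria-free ring around an antibiotic disc against one cutoff for the whole genus. Resistant members of this species sometimes pass, probably because its rings are normally enormous.

Now picture *Bradyrhizobium* swimming through soft agar. Experience with broth says that few cells lie beyond the visible colony, yet there can be ten million per millilitre. Perhaps the haze masks them, and perhaps swimmers run ahead. Both yardsticks were made on something else, and both drag our answer back towards it.

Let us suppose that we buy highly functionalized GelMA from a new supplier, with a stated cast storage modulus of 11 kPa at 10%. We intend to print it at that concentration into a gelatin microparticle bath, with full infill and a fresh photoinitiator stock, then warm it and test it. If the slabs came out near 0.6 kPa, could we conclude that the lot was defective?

What is our yardstick? It is a casting, standing where the genus and the broth stood. Knock off a factor of three for dilution and pores, and you still expect almost 4 kPa. That expectation is too high, and you could send back perfectly good polymer.

Now for a fact that no analogy would give you. Bath-printed GelMA can be more than sixteen times softer than the same ink cast, a gap that can exceed supplier differences. Particles probably get built in and melt away, even when the nozzle covers every line. The evidence is narrow, but dividing by fifteen to twenty puts us right around 0.6 kPa. So cast some of that lot and measure it beside three independent print batches, bath removed, at 37 °C. Judge the supplier by the castings, and report the prints' own modulus.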